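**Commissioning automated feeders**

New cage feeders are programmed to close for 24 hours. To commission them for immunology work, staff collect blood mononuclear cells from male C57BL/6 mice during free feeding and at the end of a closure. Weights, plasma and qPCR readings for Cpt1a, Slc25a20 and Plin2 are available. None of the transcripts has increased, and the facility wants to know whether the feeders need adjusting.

**Likely cause.** These PPARα targets report fasting in human mononuclear cells but transfer poorly to mice. Even with food fully withheld, expect Plin2 to decline and Cpt1a and Slc25a20 to lack a clear increase.

**Remedy.**

1. Rerun the cDNA for Srebf1, Insig1 and Scd1. They should all decrease, because the insulin drop turns down the SREBP-1 lipid synthesis pathway.
2. Compute 2^(−ΔΔCt), where ΔCt is target minus mean reference Ct and ΔΔCt is the closure ΔCt minus the feeding ΔCt. Look for group values under one.
3. Assess the feeders through physiology. A full day without food should lower glucose and insulin, bring blood β-hydroxybutyrate to around 1 mM and reduce weight by roughly 13%.
4. Inspect the shutters if those signs are absent. If they are present but the new genes stay level, review baseline food intake, assay sensitivity and cell proportions.

**Caution.** Support for these markers is limited and inconsistent across laboratories. Verify them in manually fasted mice from your colony before adopting them for commissioning.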